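A biochemist naturally assumes that replacing a kinase's ATP-binding lysine kills the enzyme. Usually it does, but a divergent kinase can stay substantially active, possibly because its core is already held in a working shape. Measured against that control, the normal enzyme's contribution looks too small.

Channel researchers similarly rely on a mutation to hold one of a chloride channel's two gates open while they study the other. The gate continues to close, and its closures get charged to its neighbour. Each field has taken a reduction for an elimination.

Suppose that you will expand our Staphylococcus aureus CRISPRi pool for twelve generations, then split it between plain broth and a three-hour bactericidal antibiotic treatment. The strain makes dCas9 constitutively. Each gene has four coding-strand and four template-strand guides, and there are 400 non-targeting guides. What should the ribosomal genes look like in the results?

This design also contains something reputed to be inactive, and leftover activity shows wherever the response is steep. Template-strand targeting corresponds to the disabling mutations: it weakens repression without ending it. Most genes tolerate the remainder, but ribosomal genes do not. Their strong guides will largely disappear during expansion, while their weak guides persist. Because reduced translation protects this bacterium from killing, expect the weak guides to rise as a group. Discarding them loses real hits, and counting them as controls inflates the baseline.

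Here the remainder is useful, so handle these guides as partial loss-of-function alleles.

1. Label guides by strand, and never merge the classes.
2. Calculate log2(stressed/untreated), taking the null from the non-targeting guides.
3. Use coding-strand guides where at least two have adequate untreated counts.
4. For essential genes that have lost theirs, report labelled template-strand scores, treating flat ones as inconclusive.
5. Plot template-strand scores by functional class, and confirm ribosomal protection with absolute colony counts.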